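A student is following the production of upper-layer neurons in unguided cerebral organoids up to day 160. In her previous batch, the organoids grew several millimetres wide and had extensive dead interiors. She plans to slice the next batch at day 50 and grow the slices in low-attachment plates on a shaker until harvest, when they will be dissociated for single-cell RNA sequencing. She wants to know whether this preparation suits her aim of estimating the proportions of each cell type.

The right preparation follows from what a cell must go through to appear in her data.

First, it must survive until harvest. Organoids have no circulation, so oxygen and nutrients diffuse inward while cells consume them. Tissue more than a few hundred micrometres from a surface is liable to starve.

Second, shape sets that distance. The deepest cell in a sphere lies one radius from the medium, whereas the deepest cell in a floating slab lies half the thickness away. That is 1,500 µm for an organoid 3 mm wide and 125 µm for a slice 250 µm thick. Cutting early thus protects cells that would otherwise die.

Third, any cost of cutting early must be weighed against this gain. That cost arises when the data come from outgrowth on coated glass, because slices floated for days or weeks can fail to stick. In such work, one accepts a dead core and plates the surviving ring 1–3 hours after cutting. Her slices go straight from suspension to dissociation, so they never have to attach. The survival benefit remains, and she should proceed as planned.

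1. At day 50, embed the organoids in 3% low-melt agarose and section them in sterile, ice-cold buffered saline, using one thickness throughout.
2. Free the slices from the agarose, let them recover in the incubator, and culture them on the shaker with regular feeding.
3. Monitor their thickness, since growth lengthens the diffusion path again. Check spare slices for internal cell death, and recut if necessary.
4. At day 160, dissociate all samples in the same way and measure viability before sequencing.
5. Remove poor-quality cells and doublets, then assign cell types. For each organoid, divide the count of each type by the total retained. Treat organoids as the replicates, and remember that dissociation recovers some cell types better than others.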